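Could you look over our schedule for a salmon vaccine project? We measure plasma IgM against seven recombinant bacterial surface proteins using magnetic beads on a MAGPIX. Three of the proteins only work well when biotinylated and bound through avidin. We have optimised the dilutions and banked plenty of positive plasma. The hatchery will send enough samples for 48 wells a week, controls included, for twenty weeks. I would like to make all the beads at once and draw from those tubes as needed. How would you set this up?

Make them all at once, but split them into weekly portions and freeze those at −80°C the same day. Antigen-coated beads, avidin-bound ones included, generally come through one thaw well. Twenty weeks in a refrigerator is much riskier, above all for your three biotinylated proteins. Some may gain signal while others lose it, which would mimic changes in the fish and defeat any common normalisation factor.

On preparation day, finish loading and blocking, then resuspend the regions separately in PBS at pH 7.4, supplemented with 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. You can leave out glycerol. Count each suspension and dispense 30,000 beads per tube. That covers 48 wells at 500 beads each, plus 25% for pipetting, with a target of at least 30 read per region per well. Make about 25 tubes per region so that you have reserves. Hold one of each at 4°C and freeze the others immediately, away from light.

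Twenty-four hours later, thaw one set. Test both sets against serial dilutions of your positive plasma in triplicate, making sure it recognises all seven proteins. Calculate 100 × standard deviation / mean across the two conditions. You want matching curves and values mostly below 10%, comparable to your replicates. Switch any protein that misses this to small, freshly coupled batches.

Each week, thaw one tube of each region, mix thoroughly and pool. Discard what remains, because the effect of refreezing is unknown. Add a newly thawed aliquot of control plasma to the plate and graph each protein's reading within its linear range. A rise deserves as much attention as a drop. Should you need more beads, compare both batches on one plate before changing over.

Allow up to six months frozen, against one month refrigerated. These are informal limits, and the direct evidence covers only brief freezing of viral antigens, so your own checks must confirm the approach for bacterial proteins.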